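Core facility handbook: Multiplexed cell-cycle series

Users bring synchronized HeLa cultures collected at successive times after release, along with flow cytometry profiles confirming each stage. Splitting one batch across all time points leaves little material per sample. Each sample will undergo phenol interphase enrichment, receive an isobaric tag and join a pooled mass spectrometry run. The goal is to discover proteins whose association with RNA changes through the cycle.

1. Crosslink every time point in PBS containing 0.1% formaldehyde for 10 minutes at room temperature. Conventional UV recovers much less protein, and tagging cannot restore what extraction lost.
2. Add glycine to 125 mM for 5 minutes to stop fixation, since mild treatment preserves selectivity.
3. Pilot against UV, uncrosslinked and no-RNase samples, because validation extends only to a few HEK293T markers. Require RNase-dependent hnRNP C recovery and exclusion of actin and histone H3.
4. Follow up leading candidates with UV, because formaldehyde alone cannot establish direct binding.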